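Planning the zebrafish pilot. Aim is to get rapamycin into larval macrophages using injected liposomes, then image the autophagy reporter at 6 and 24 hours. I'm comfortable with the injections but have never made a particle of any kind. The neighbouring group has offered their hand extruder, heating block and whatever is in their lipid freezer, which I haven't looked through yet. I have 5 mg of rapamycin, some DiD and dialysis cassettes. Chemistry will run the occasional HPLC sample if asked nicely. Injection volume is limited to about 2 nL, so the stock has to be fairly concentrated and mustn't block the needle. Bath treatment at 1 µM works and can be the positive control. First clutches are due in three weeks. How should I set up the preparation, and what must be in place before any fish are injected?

I'd make 100 nm liposomes, rehearsing this week.

1. Look for POPC or DOPC, plus 10 to 20 mol% phosphatidylserine or phosphatidylglycerol for macrophage uptake. Skip PEG lipids. Avoid substituting saturated DSPC with cholesterol, whose tightly packed bilayer may hold too little rapamycin for a 2 nL dose, even when particle size looks right.
2. Dry 20 mg lipid, 0.4 mg rapamycin and 0.2 mol% DiD from chloroform, then vacuum overnight.
3. Hydrate in 1 mL PBS and extrude 21 times at room temperature.
4. Spin out crystals (10,000 g, ten minutes) instead of dialysing. Refrigerate in darkness and use within 48 hours.

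Before injecting, confirm drug content by HPLC (at most 440 µM, or 0.8 ng per injection), needle flow, size if DLS is available, and ethical cover.

Use the first clutch to check tolerability and DiD uptake with a macrophage marker. Include drug-free liposomes and your bath control, and score other tissues, since rapamycin leaks.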